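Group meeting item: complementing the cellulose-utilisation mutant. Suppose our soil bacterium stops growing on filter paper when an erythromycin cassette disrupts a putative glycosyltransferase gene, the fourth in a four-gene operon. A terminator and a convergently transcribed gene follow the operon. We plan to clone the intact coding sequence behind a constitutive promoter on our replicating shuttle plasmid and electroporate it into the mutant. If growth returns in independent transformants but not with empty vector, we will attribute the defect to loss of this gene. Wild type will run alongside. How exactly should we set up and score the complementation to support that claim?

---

My first concern with a cassette insertion is polarity, but this gene is last in its operon, followed by a terminator and a convergent gene, so there is no downstream partner to silence. The insertion could still destabilise the upstream transcript or send transcription into the neighbour. However, supplying only the glycosyltransferase coding sequence should not repair either problem, nor an unrelated second mutation, so the planned rescue tests these alternatives directly.

Constitutive expression from a plasmid could give the wrong dose. That would mainly make a failure ambiguous, and I see no particular reason to expect it. Rescue by a spontaneous suppressor is also unlikely if independent transformants agree and the empty vector does nothing. None of this calls for a different design.

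I would clone the complete coding sequence with a ribosome binding site that works in the host, verify the sequence, and select with a marker other than erythromycin resistance. I would compare wild type with empty vector, mutant with empty vector, and mutant with the gene, taking three independent transformants of each. PCR should confirm that the complemented clones retain the chromosomal disruption.

I would grow them all on a permissive sugar, wash away residual carbon, match the densities, and inoculate filter paper as the sole carbon source under identical plasmid selection. Parallel plates with the permissive sugar will show whether the defect is specific to cellulose. Scoring should be blind and at fixed times, recording the onset and extent of paper degradation alongside a growth measure such as cell protein, since fibres interfere with optical density. Rescue means that the complemented clones reproducibly grow while the empty vector mutant stays negative, even if they lag behind wild type.

I am confident this can go ahead as planned. That pattern would support attributing the defect to loss of this gene, though it would not establish the enzyme's substrate.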